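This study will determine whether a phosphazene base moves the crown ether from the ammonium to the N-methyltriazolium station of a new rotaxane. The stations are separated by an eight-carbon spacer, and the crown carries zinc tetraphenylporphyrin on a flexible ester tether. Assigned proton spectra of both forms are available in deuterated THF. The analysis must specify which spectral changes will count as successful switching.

We will expect N–CH₃ to move roughly 0.6 ppm downfield on deprotonation. The upfield criterion from undecorated shuttles would misclassify success, probably because the dication folds its porphyrin against the vacant triazolium, and shuttling disrupts that shielding contact.

Switching will instead be scored from the triazolium C–H (about +1.5 ppm), its adjacent CH₂ (+0.7 ppm) and the methylenes flanking the ammonium (−1.2 ppm). Because support for folding is mainly computational, we will also check that a porphyrin-free analogue gives the normal upfield change.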